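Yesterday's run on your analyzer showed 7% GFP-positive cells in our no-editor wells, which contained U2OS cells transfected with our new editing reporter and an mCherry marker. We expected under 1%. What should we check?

My best bet is that the reporter leaks GFP without editing, which shows up in cells carrying many plasmid copies. Start by plotting GFP against mCherry for live singlets in yesterday's files, alongside an mCherry-only sample if you have one.

If GFP rises in the brightest red cells while mCherry-only cells stay negative, leak is likely. Try three- and tenfold less reporter, keeping total DNA constant with empty vector, and analyze a moderate mCherry window. Check the map for an in-frame start codon downstream of the blocking stop or frameshift, especially GFP's own ATG, and remove it. A single stop can also allow readthrough, with TGA generally the leakiest. If the block is instead a splice donor with one base of its GT changed, consensus flanks can keep it splicing. Try a double change that one edit can rescue, such as AC, and check that its cloned edited form (GC for ABE, AT for CBE) glows in U2OS.

If mCherry-only cells also land in the GFP gate, the problem is gating or compensation. Transfection can raise autofluorescence, so a gate drawn on untreated cells may be too generous. Redo compensation with single-color controls, exclude dead cells, and set the gate so about 0.1% of mCherry-only cells are positive.

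A distinct, bright GFP population points more toward contamination with active GFP or editor plasmid, or carryover on the analyzer. For carryover, check whether these wells followed bright samples and whether the green events cluster early in acquisition. Next time, run negatives first, after a wash. For contamination, retransform, prep from a single colony and sequence the whole plasmid. Sequencing the old prep can miss a minor contaminant.

One plate should settle it: run mock, mCherry alone, and the old and fresh reporter preps at three doses, with and without editor. Look under the microscope before harvesting, since visibly green no-editor cells put the problem upstream of the analyzer. Keep the dose with the best separation between editor and no-editor wells.

If a clean prep still leaks, integrate the reporter by lentivirus at an MOI below 0.3 and sort out any green cells before editing, or switch to a design where editing repairs the chromophore itself.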